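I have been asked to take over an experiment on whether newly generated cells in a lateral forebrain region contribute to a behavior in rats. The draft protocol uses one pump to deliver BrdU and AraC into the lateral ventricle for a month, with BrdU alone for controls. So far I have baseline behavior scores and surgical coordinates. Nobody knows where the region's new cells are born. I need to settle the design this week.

I should inject BrdU intraperitoneally in both groups and confirm that AraC works in my target before testing behavior. Even a month of ventricular infusion seems to reach mainly periventricular progenitors. That evidence is only qualitative, so I will check directly, calculating 1 − (mean AraC count ÷ mean vehicle count) in my target and a periventricular control. If both fall, I can proceed. If only the control falls, I need validated local infusion or another target, because unchanged behavior would tell me nothing about cells I never removed.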